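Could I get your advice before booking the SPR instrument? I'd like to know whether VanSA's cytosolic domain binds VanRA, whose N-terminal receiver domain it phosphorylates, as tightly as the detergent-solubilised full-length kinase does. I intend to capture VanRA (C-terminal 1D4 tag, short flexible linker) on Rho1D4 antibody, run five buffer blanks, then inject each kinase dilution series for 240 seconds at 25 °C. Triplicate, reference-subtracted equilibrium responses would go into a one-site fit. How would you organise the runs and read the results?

Equilibrium SPR works most simply with a soluble, uniform analyte in a buffer identical to the running buffer. The cytosolic domain should fit that description, but full-length VanSA stays soluble only while detergent remains above its critical micelle concentration. Detergent-free running buffer would invite aggregation, and detergent varying along the dilution series could produce signals comparable to binding. Both problems are controlled by exchanging both kinases into one detergent-containing running buffer. The bound micelle also adds mass, but this changes the maximum response rather than the dissociation constant.

The tag could mislead if it disturbed VanRA or covered the docking surface. However, it is a short peptide on a flexible linker at the C-terminus, with the DNA-binding domain between it and the receiver domain. Serious interference is unlikely, and both kinases meet the same tagged protein.

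Because histidine kinases usually form dimers, a crowded surface could let one kinase bridge two VanRA molecules and appear to bind more tightly. Low capture density limits this, and agreement at a second density would show that it is minor.

The plan is worth booking. Use antibody without VanRA as the reference, run the five blanks in the shared buffer, and omit ATP so that phosphorylation does not alter binding. Inject about eight to ten concentrations spanning roughly a tenth to ten times a pilot estimate of the dissociation constant, alternating the kinase order between replicates. Return to baseline or recapture between injections, and repeat a middle concentration to track VanRA loss. Subtract both reference and blanks, confirm that responses level off within 240 seconds, and fit each kinase with its own maximum response, expressing both concentrations in the same subunit units. Compare dissociation constants rather than signal heights. Agreement within roughly twofold would suggest that the cytosolic domain is sufficient for comparable binding, while a reproducible severalfold weakening would suggest that the rest of the kinase contributes, possibly by stabilising its dimer or conformation.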